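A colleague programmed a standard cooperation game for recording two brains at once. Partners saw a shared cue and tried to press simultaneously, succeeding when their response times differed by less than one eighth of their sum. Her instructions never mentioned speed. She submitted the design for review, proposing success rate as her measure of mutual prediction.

Two people who merely react quickly will usually succeed here, because fast reactions cluster together. Silence about speed does not prevent this.

Convert each response time under 1.6 s to A = (exp(RT) − 1)/2.5, working in seconds, and leave A = RT for the rest. Require |RT1 − RT2| < (A1 + A2)/8, with the gap untransformed. Warn participants that fast responses make success harder, but disclose neither formula nor breakpoint.

This only weakens the shortcut, and the evidence is mixed. Confirm in a pilot that coordinating pairs beat racing pairs.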